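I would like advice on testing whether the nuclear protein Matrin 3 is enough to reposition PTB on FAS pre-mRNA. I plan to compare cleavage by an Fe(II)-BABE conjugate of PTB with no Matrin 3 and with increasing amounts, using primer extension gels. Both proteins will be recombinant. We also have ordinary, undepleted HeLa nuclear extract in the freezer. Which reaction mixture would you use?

These bands arise when the tethered iron converts peroxide into short-lived hydroxyl radicals, which break nearby RNA and leave ends where primer extension stops. A shift in the bands therefore reports a change in what lies near the labeled cysteine.

When the aim is simply a clear PTB map on FAS, dilute nuclear extract with ATP and creatine phosphate deserves a comparison with buffer, because specific cuts persist there and reportedly stand out better. Your question, however, requires a reaction with no Matrin 3. Undepleted extract already contains it, so you would lose that baseline.

Hold RNA and PTB conjugate constant across the titration, and include matching controls with mock-conjugated, cysteine-free PTB. After normalizing to invariant bands, divide each band by its control and compare the ratios with and without Matrin 3. Values of 2 or more count as strong, while those of 1.2–2 are weak and need repeating. Check that the PTB variant is active and that a binding-site mutation reduces its cuts. Run the whole titration with purified components.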